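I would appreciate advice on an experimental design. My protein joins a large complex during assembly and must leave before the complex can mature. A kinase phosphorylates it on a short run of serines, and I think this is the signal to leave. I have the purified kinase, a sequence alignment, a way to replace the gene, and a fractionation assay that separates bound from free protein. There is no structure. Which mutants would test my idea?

The most important decision is to test subsets of the serines from the outset, together with the complete alanine replacement. More substitutions need not give a stronger defect. If the run also helps hold the protein in place, replacing all of it may permit release without phosphorylation and hide a block that fewer changes would reveal.

1. Choose a core of likely targets from conservation, kinase preference and any mapped phosphates. With casein kinase 1, look for serines at every third position.
2. Build alanine mutants of the core, overlapping pairs inside it, and the core with one adjacent serine. Mutate the leftover serines separately to examine their role in binding.
3. If you cannot identify a core, use the first half, the second half and a middle block overlapping both.
4. Add the complete alanine replacement and a glutamate version of the core.
5. Measure growth and the proportion of protein bound for the whole set, including wild type and the deletion if it survives.
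6. Select the most retained mutant for further work. Expect stalled maturation if release is really blocked, and possibly inhibition of wild-type cells on overexpression. Matching glutamates should relieve these effects, but they do not always imitate phosphate.
7. Treat partial and complete mutants with your kinase. If the complete mutant is the less phosphorylated and the healthier, it may be bypassing regulation.
8. Ask whether that mutant is extracted from the complex by less salt, or still leaves after kinase depletion.
9. Where effects are weak, retest the subsets with a mild mutation in a nearby subunit that helps push the protein off.

This reversal is documented too narrowly to say how often it happens or what subset size is best. It is less likely far from a binding surface, which you cannot judge without a structure. Keep the complete mutant because sites can be redundant, but never reject your hypothesis just because it looks normal.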